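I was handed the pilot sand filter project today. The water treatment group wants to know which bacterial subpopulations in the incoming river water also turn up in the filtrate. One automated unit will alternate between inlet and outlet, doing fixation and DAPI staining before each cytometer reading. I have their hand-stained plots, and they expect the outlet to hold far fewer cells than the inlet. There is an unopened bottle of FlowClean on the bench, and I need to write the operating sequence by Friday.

Every sparse outlet sample will incubate in hardware that has just held a dense inlet sample. Leftover cells would look like bacteria passing through the filter, and leftover cleaner could change how the real ones look.

Pouring in neat FlowClean would solve neither problem. It is hardly better than water at clearing cells, and with two rinses even a 10% solution can warp a DAPI fingerprint, probably because droplets containing protease and detergent stay behind. Water alone probably leaves attached cells in place. I'll therefore start at 1%.

1. I'll add 10 mL of FlowClean to 990 mL of ultrapure water.
2. After every reading, I'll send it through all wetted ports, chambers and tubing, the syringe and the cytometer connection, then flush that route twice with ultrapure water.
3. I'll start the system three to four hours early so counts can settle. My stability reference will be pre-fixed, since live cells drift in buffer. Long stirring can still split fixed clumps, raising counts and lowering forward scatter.
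4. I'll run about ten pairs of inlet sample and ultrapure water through the whole staining sequence. Percent carryover is 100 times the blank's cell concentration divided by that of the sample before it.
5. I'll compare DAPI versus forward-scatter plots of the same material after this wash, after water-only washing and after manual staining. A clean blank cannot tell me whether cells are being altered.
6. I'll keep the lowest strength that brings carryover near its minimum while leaving plots within replicate variation.

I should plan on about 1–4% carryover and promise nothing like 0.1%. Any outlet population at only a few percent of its preceding inlet concentration gets flagged as possible carryover.

The basis for 1% is just one setup and a few species, and river bacteria may be stickier. Weaker solutions and extra rinses remain open questions. The cytometer still gets its usual maintenance cleaning.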